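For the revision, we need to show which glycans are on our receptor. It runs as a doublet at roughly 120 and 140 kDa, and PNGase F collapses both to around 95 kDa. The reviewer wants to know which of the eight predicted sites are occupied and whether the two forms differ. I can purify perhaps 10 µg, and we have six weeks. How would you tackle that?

I'd cut out the two bands separately and send them for glycopeptide LC-MS/MS. Ten micrograms should be enough, but book the facility now. Your PNGase F result already suggests that the forms differ in N-glycans, probably a high-mannose precursor at 120 kDa and a mature form at 140 kDa.

1. This week, blot about 100 ng each of untreated, Endo H-treated and PNGase F-treated receptor. If only the lower band is Endo H-sensitive, that supports this interpretation.
2. Check the predicted peptides with the facility. You want one site per peptide, which may require chymotrypsin or Glu-C alongside trypsin.
3. Run about 6 µg on a 6 or 7.5% gel, stain with colloidal Coomassie and submit both bands by week two, keeping the rest for a repeat.
4. Have about two thirds of each digest analysed intact by stepped-energy HCD, giving glycan compositions at each site.
5. Have the remainder treated with PNGase F in oxygen-18 water, after inactivating the protease. Occupied sites gain about 3 Da, distinguishing them from earlier spontaneous deamidation.

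If the intact glycopeptides are too weak, site occupancy plus the Endo H blot should answer the reviewer's main points. Report undetected sites as undetermined, and test any essential ones by looking for a gel shift in Asn-to-Gln mutants.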